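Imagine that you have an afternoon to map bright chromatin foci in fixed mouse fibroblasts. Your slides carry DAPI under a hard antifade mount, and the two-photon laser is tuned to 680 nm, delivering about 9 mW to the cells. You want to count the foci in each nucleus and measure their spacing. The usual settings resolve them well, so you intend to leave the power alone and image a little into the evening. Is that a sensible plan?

The number an experienced microscopist notices here is 680. For DAPI at that wavelength and around 9 mW, reports say that turning the laser up damages the specimen quickly. You are measuring fine structure, so that would put the very thing you came for at risk. Turning it down is said to make little difference to bleaching, which is slow already.

When would I urge you to consider more power? I would do so if you were imaging fixed, mounted DAPI at 590 nm and holding back because you expected three times the power to bring 27 times the fading. At that wavelength, between 2.5 and 10.5 mW, you get about three to nine times. You would allow for nine, compare fading for the same number of collected photons, and take the faster setting if it cost no more and left the cells intact.

But that ceiling belongs to 590 nm, and you are at 680 with foci you can already resolve. Your plan is right. Leave the laser at 9 mW and stay the extra hour.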